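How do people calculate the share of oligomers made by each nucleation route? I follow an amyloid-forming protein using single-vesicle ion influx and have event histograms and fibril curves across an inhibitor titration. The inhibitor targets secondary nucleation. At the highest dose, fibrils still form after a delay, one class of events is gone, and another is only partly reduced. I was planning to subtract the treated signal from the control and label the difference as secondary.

Data like these can arise when an inhibitor does two jobs. It slows nucleation on fibrils, partly reducing the secondary product, and it neutralises a primary product, wiping out that population's activity. Your subtraction would label both losses as secondary.

Separate the classes first. Fit each histogram as H = aA + bB, where A and B are normalised reference shapes from samples dominated by each class, and a and b are event counts. Check residuals and confirm that the shapes hold when dilution leaves 10–20% of vesicles responding.

Then track a and b from early lag to plateau at several protein concentrations. A mainly primary class should precede fibril growth, dwindle when about 2% seeds remove the lag, and withstand an unrelated secondary-nucleation inhibitor. A secondary class should rise with fibrils, dominate seeded reactions and decline with that inhibitor. Compare reactions at their own half-times.

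Also dose preformed aggregates with your original compound to test neutralisation directly. Leave origins unassigned unless the evidence converges, and remember that your counts cover only active oligomers.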